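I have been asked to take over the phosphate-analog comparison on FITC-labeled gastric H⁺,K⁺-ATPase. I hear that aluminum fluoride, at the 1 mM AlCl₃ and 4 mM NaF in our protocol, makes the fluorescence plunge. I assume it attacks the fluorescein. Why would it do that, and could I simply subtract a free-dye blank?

I am getting ahead of the evidence. I can count on the plunge, and on changes of only about 7–8% with the other ligands: upward for beryllium fluoride and true E2P, downward for magnesium fluoride. An artifact is the best bet, but attack on the dye is just a hypothesis. The mixture might instead disturb the membrane or the protein near the label.

That undermines my subtraction. Fluorescein in solution need not respond like attached fluorescein, so a flat blank would not clear the trace. Nor would an activity check, since the labeled pump is inhibited almost normally by all three analogs.

Fortunately, I can do the job without settling the mechanism. The same aluminum mixture works for structural studies and radiolabeled antagonist binding, provided I describe anything measured with antagonist as antagonist-bound.

I will move aluminum fluoride to the binding assay. In the fluorimeter, I will compare beryllium fluoride (1 mM BeSO₄, 4 mM NaF, 1 mM MgCl₂) and magnesium fluoride (5 mM MgCl₂, 10 mM NaF) with E2P (5 mM MgCl₂, 5 mM phosphate).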